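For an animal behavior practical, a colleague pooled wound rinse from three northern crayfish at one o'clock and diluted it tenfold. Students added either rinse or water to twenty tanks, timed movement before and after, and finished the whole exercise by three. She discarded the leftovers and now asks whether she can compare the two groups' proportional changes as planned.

Making cue fresh is customary, and its weakness appears when testing spans days: each morning costs another donor, whose peculiarities become confounded with that date. Freezing portions of one pool can solve this, though findings are inconsistent across labs and users should test thawed cue against water.

This practical, however, used one batch within two hours. Every treated tank received the same mixture while it was still fresh, and storage would have spared no animals. Her preparation was appropriate. She should compare (after − before)/before between the groups as planned.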